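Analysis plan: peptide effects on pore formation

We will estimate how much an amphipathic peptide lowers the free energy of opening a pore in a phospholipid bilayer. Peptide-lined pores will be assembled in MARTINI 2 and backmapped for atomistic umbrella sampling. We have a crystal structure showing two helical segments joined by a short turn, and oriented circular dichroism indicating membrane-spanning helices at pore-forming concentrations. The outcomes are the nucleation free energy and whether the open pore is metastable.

Every residue will be assigned as helical in the coarse-grained topology, because the spectra describe the state we are modelling. Copying the crystallographic turn would remove helical dihedral restraints and let peptides enter the pore folded into a U. Such peptides stabilize pores less and can take microseconds to straighten. They therefore outlast atomistic sampling, potentially adding tens of kJ/mol and hiding a metastable pore.

We will hold the coarse-grained defect for 5 µs to recruit peptides, open it in stages, and equilibrate each window for 500 ns before backmapping. Atomistic windows will run for about 50 ns, with the first 10 ns excluded from weighted histogram analysis. Three independent preparations will be compared with a bare bilayer.

An unchanging profile will not count as proof of equilibrium. We will count spanning and U-shaped peptides before and after backmapping and check that tilt angles settle.

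The helical default rests on one peptide and force-field pairing, its energies lack experimental validation, and results elsewhere are mixed. Resources permitting, we will test it against a hinged preparation, reported separately.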